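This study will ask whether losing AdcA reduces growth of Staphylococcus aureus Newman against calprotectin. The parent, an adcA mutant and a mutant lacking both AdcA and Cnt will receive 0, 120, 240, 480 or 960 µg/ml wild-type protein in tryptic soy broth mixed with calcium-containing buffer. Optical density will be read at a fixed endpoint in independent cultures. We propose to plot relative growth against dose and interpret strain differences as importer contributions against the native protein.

Each reading arises from a strain growing on whatever metals the protein in its well leaves accessible. Interpretation therefore needs extra care when a binding-site variant represents native calprotectin. Under the usual assay conditions, Newman's adcA mutant is impaired relative to its parent by the zinc-only variant, although it has no detectable defect with wild-type protein.

Here every treated well contains wild-type calprotectin. Nothing is standing in for it, so the proposed interpretation holds and no comparison between proteins is required.

For each independent culture, we will divide optical density at each dose by its value at zero dose. We will plot those fractions with their variation between cultures and compare each mutant with the parent at matching doses. Lower relative growth of the adcA mutant will indicate a contribution from AdcA at that dose. If it matches the parent, we will report no detectable defect and consult the double mutant for a backup role.

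The analysis will proceed as proposed, with results stated as growth against native calprotectin in this medium.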